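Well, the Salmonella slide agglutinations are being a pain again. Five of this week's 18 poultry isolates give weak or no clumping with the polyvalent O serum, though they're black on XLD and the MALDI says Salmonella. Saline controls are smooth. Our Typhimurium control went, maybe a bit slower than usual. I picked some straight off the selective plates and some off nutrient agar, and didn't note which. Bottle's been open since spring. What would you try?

Subculture all five and the control onto nutrient agar overnight and repeat, since growth from selective plates often agglutinates poorly. Test with both your current serum and a fresh bottle, because the slow control hints that yours is fading. If both work, it was the medium. If only the fresh one does, replace the old bottle.

If they're still negative, check which groups your polyvalent covers and try the remaining O pools and poly H. For possible surface masking, boil a dense saline suspension for 15 to 30 minutes, cool it and retest with a saline control.

Confirm any holdouts biochemically or by invA PCR from a pure culture, as Citrobacter can also be black on XLD, and send them for reference typing as presumptive Salmonella.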